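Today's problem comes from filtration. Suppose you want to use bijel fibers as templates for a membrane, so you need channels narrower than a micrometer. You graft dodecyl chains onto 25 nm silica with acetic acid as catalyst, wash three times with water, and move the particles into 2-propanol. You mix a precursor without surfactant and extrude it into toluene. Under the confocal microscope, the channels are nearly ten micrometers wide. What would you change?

Most of you would change the amount of silane. First, though, think about where the catalyst went. Three washes leave the dispersion near pH 3, where few of the remaining silanols are ionized, and that last water still influences the charge once the particles are in alcohol.

So, while they are still in water, add 0.1 M NaOH until the meter reads 7 to 8. Go slowly, because silica dissolves above pH 10. Then centrifuge and redisperse in 2-propanol twice. With suitable grafting, expect channels roughly ten times narrower.

You may object that weakly charged particles should reach the interface sooner and jam a finer structure. That argument predicts the wrong direction here. Contact angles will not warn you either, since dried films respond only slightly to pH.

Treat grafting and pH as two controls, and cast a small grid around 13% coverage at pH 8 and 17% at pH 7. Measure each fiber from center to edge. The mechanism is unproven and these settings belong to one silica and liquid system, so repeat the grid if your membrane needs another oil.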